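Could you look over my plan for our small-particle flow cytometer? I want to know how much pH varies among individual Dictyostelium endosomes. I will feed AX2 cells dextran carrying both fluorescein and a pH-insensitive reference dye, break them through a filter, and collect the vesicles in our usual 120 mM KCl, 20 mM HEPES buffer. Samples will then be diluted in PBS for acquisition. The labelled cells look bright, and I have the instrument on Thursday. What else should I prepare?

Change both the isolation buffer and the diluent. Above roughly 25 mM monovalent ions, these endosomes can clump and lose acidity, probably by trading internal protons for external cations. One event could then represent several partly neutralized vesicles, and adding ATP afterwards may not restore their pH.

Use 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol from lysis onward. Bring it to pH 7.3 with Tris, since KOH adds potassium.

Working cold, clear the lysate at 1,000×g for five minutes, then at 2,000×g and 4,000×g for ten minutes each. Collect the vesicles at 20,000×g for ten minutes. Resuspend and dilute them in that buffer plus 1 mM ATP and 10 mg/ml BSA. Acquire promptly, including a tube with 2 µM nigericin to collapse the gradient.

Laboratories differ on this salt effect, so before Thursday, try several KCl levels at equal osmolarity. Check the calibrated dye ratio and look for clumps under a microscope.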